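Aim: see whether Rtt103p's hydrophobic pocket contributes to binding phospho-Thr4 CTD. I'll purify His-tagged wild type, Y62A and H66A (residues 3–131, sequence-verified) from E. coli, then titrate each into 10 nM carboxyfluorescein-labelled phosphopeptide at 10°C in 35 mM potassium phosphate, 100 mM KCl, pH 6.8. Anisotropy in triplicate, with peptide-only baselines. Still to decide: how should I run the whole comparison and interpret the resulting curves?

I am comparing three proteins against one probe, so I want to know what differs besides the pocket side chain. Concentration comes first, because any error passes directly into Kd. Y62A loses a tyrosine, and using the wild-type extinction coefficient would underestimate its concentration by roughly 10%. Sequence-specific coefficients fix that, and it could not create a severalfold shift anyway.

Folded fraction need not cancel either. A spurious tenfold weakening would require about 90% inactive protein, which seems unlikely for a soluble, monodisperse domain at 10°C. I would still compare size-exclusion profiles and circular dichroism spectra or melts to support a local effect.

Then I consider the dye. At pH 6.8 fluorescein is sensitive to small pH changes, and binding can alter its brightness, neither of which a peptide-only baseline captures. Dialysing all proteins into the same buffer and recording total intensity should keep this minor, with a brightness correction if needed. Phosphate may compete weakly with the phosphopeptide, but all three proteins face the same concentration.

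I would go ahead with the comparison, holding peptide at 10 nM and running about 12 to 16 twofold protein dilutions, from well below the wild-type Kd to a few hundred micromolar if solubility allows. After confirming equilibration, I would fit each titration to a single-site model, using the quadratic form only if Kd approaches the probe concentration, and report mutant-to-wild-type Kd ratios. A reproducible rightward shift of severalfold with a folded mutant means that residue contributes to binding, supporting a role for the pocket, while overlapping curves mean little contribution under these conditions. If a mutant never plateaus, I would give a lower bound on Kd and avoid reading its smaller amplitude as saturation. Claiming specific recognition of the Thr4 phosphate would additionally require the unphosphorylated peptide.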